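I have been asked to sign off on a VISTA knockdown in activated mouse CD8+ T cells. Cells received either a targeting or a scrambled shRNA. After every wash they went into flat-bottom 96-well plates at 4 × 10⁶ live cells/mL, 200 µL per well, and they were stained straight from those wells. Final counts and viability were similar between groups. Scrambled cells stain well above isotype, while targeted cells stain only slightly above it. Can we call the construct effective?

What else could have lowered the staining? Activated mouse CD8+ T cells can lose surface VISTA within a day of being reseeded below roughly 3 × 10⁶/mL. That would concern me if the cells had recovered overnight at ordinary expansion density, or if the targeted group had ended up much sparser than its control.

These cells went back at 4 × 10⁶/mL every time, which is 8 × 10⁵ per well, and the groups finished with similar counts. There was no dilute interval, and the scrambled cells plainly kept the protein. I can read this as an ordinary knockdown.

I will gate on live CD8+ singlets and subtract each group's isotype median fluorescence from its VISTA median. Percent knockdown is then 100 × (1 − corrected targeted signal / corrected scrambled signal). I will calculate that for each independent culture and report the mean and spread. The construct reduces surface VISTA, and I see no reason to change the culture conditions or repeat the work.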